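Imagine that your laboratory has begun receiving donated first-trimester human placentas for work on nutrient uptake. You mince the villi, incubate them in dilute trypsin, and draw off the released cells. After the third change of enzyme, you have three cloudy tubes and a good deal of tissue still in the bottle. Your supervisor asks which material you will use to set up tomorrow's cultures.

Run five more digests, and test all eight separately before you choose. Most of us would stop now, imagining that only stroma remains. Yet in early rhesus villi, gentle trypsin can release the useful trophoblasts mainly from the fourth round onward, with very little stroma left after gradient separation and plating. That knowledge has a narrow base, and human tissue needs its own pilot.

So give the remaining tissue 30 minutes per round in 0.2% trypsin, shaking at 37 °C. Quench every harvest with serum to 10%, pellet and filter it, and recover the interface from a 30%/65% Percoll gradient. Grow the washed cells on collagen for a day.

Now ask what share of all nuclei belong to cells with cytokeratin 7 and without vimentin. You want at least nine in ten. Why both markers? Because early fractions can be dominated by unidentified cells that express the two together, and keratin alone makes those fractions look excellent.

Choose the rounds that combine purity with good numbers, attachment and survival after freezing. Let declining yield or a real increase in vimentin-only cells mark your endpoint.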